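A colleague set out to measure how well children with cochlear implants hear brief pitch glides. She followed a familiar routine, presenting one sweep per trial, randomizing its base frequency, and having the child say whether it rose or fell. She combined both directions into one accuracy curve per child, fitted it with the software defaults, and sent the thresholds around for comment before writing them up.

These thresholds may mix sensitivity with bias. Children tend to say "rose" for anything high, even with frequency randomized, so steep falls can be mislabeled while the combined curve conceals it. She should replot each direction against base frequency and rate.

A better trial presents a reference, then its copy and reversal in random order, all covering the same frequencies, and asks which differs. She should bracket roughly 2.5 octaves/s, allow plateaus well below perfect, and read thresholds near 65% correct, since stricter criteria become unreliable near those plateaus.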